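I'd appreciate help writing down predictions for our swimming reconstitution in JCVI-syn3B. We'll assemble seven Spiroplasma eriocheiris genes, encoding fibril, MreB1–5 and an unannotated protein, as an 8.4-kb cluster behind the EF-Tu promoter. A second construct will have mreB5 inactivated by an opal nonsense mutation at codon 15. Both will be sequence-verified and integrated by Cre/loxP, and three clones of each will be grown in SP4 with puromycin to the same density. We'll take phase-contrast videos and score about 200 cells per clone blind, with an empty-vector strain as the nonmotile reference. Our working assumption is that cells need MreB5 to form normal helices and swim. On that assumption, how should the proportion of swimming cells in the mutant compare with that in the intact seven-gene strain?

The prediction depends on whether the mutation actually removes MreB5. A true stop at codon 15 would leave 14 residues of a protein roughly 350 residues long. Ordinary readthrough, roughly a few percent or less, would probably supply too little of a structural protein to build working filaments. A downstream restart would need a suitable initiation site and would remove part of the conserved N-terminal nucleotide-binding region, so that is also an unlikely rescue.

An opal codon, however, is UGA, and JCVI-syn3B derives from Mycoplasma mycoides, which reads UGA as tryptophan, as Spiroplasma does. These cells have a tRNA that decodes UGA and lack release factor 2, which would terminate there. The competition is therefore between normal elongation and essentially no termination, giving close to 100% of the usual full-length protein. The construct will encode MreB5 with tryptophan at position 15. That substitution could impair folding or nucleotide binding if the original residue is critical, but any such defect would be a missense effect. Sequencing would confirm the intended DNA without revealing the problem.

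As designed, the likeliest result is a swimming proportion similar to that of the intact seven-gene strain, with helical cells in both and both well above the empty-vector reference, even if MreB5 is essential for swimming. That outcome would not show that MreB5 is dispensable. To test the assumption, replace codon 15 with TAA, preferably as tandem stops, or make an in-frame deletion that preserves expression of neighbouring genes, and confirm protein loss by immunoblotting or mass spectrometry. For that true null, the assumption predicts loss of normal helices and swimming near the empty-vector level.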